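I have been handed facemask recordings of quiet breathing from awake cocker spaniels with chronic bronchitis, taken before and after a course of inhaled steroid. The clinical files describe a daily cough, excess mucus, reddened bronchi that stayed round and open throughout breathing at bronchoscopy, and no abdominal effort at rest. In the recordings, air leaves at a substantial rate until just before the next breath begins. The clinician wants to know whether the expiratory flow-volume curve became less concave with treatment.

These curves arise from integrating mask flow to get volume and then plotting one against the other. Each part of a breath therefore gets space according to how much air it moves. Bronchitis can reduce flow while plenty of air remains to be exhaled, which produces a visible scoop.

When would that plot mislead me? A dog with severe bronchial collapse can empty quickly and then spend most of expiration releasing a trickle. That phase shrinks into the end of the loop and has to be measured against time. But these spaniels' bronchi stayed open, and their flow holds up until inspiration. There is no slow tail for the volume axis to hide, so the ordinary loop suits the question.

I will check the zero baseline and choose five to ten steady, leak-free breaths per visit. For each, I will divide peak expiratory flow by the flow when half the tidal volume has been exhaled. Then I will compare each dog's medians before and after treatment. A lower ratio, with a visibly straighter descending limb, would indicate less scooping.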